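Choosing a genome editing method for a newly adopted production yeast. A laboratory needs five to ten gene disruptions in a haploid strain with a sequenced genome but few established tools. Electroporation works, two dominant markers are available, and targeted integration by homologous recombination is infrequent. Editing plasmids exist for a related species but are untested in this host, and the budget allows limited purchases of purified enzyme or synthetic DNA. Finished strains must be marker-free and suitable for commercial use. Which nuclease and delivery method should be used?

MAD7 on a curable plasmid is the best starting choice. Its commercial terms have generally been more accessible than those for Cas9, although current terms should be confirmed in writing.

First check that the related species' vector transforms the host and is lost without selection. Then express MAD7 with a nuclear localisation signal and a ribozyme-flanked guide from host promoters, and test it against ADE2 for red colonies. If editing is poor, compare signals before paying for host codon optimisation, which may not help. In Pichia, the native Set7 signal usually suits MAD7 better than SV40, but another yeast may differ. Poor homologous recombination matters little, because end joining creates frameshifts without a donor. Try two guides per gene, sequence, cure the plasmid and alternate markers between rounds.

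If expression fails, electroporate purified ribonucleoprotein with a selectable plasmid. If nothing replicates, use a recombinase-excisable marker instead. Cas9 is preferable where a licence is already held. Sequence the final genomes to exclude integrated vector fragments.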